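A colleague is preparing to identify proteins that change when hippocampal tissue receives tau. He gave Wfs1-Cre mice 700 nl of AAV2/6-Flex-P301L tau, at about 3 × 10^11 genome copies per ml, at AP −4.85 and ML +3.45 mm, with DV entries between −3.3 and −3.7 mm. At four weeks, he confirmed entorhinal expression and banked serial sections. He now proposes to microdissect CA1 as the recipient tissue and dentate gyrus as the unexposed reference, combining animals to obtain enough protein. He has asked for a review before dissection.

The samples should not be combined yet, because the dentate may not be unexposed. The design assumes that Wfs1-Cre restricts spread to CA1, but his range of depths spans two outcomes. At DV −3.3 mm, tau should reach CA1 and the subiculum while mostly sparing the dentate. At DV −3.7 mm, it should reach the dentate, with weaker CA1 labeling. This requires no failure of Cre specificity. In deeper cases, his reference could hold more tau than his recipient tissue.

I recommend the following steps.

1. Sort the animals by actual placement, which matters most. Map each injection's center and ventral extent with the hippocampal result concealed. Reserve the intended comparison for dorsal cases, and keep ventral tissue out of those pools.
2. Calibrate in this colony. The depth effect is thinly documented and supplies no cutoff for intermediate placements. Inject a Cre-dependent reporter at each depth, co-stain for Wfs1 and reelin, and look for terminals in CA1 stratum lacunosum versus the dentate molecular layer. Repeat this if age, volume or serotype changes.
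3. Measure exposure in both regions. Stain a sagittal series covering about 0.9 to 3.2 mm lateral. Count cell bodies whose human tau signal is at least double that of negative neurons in the same image, and divide by subfield area. For each animal, calculate CA1 density minus dentate density. Expect positive values for dorsal sites and, more tentatively, negative values for ventral sites.
4. Establish that the tau was transferred. In additional mice collected at one week, it should remain largely in entorhinal neurons. Because CA1 expresses Wfs1, use in situ hybridization to find direct viral expression there. After dorsal injections, only a small minority of tau-positive CA1 cells should carry transgene RNA. Somatic tau in the dentate, which lacks Wfs1, supports transfer.

If too few dorsal cases remain, he should inject replacements at DV −3.3 mm, subject to the calibration.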